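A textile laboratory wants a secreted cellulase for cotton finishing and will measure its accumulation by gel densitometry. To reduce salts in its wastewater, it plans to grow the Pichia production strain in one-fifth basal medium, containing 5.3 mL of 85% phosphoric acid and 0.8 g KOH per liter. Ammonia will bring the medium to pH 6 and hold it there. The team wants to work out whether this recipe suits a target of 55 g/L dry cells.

The small volume of phosphoric acid is the telling detail, because it fixes how much ammonia enters before growth.

At pH 6, each phosphate has given up about 1.1 protons. KOH neutralizes some, and ammonia accepts the rest. In mM, it follows that:

Ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts.

Here, 1.1 × 78 − 14 gives about 70 mM, or 1 g of nitrogen per liter. Dry yeast is roughly 8% nitrogen, so this covers 12 g/L of cells. Everything beyond that depends on a pump that answers only to pH.

Band intensity reflects secretion minus breakdown. In such medium, breakdown can suddenly take over and erase the band within a sampling interval, possibly because starved cells release proteases.

The reserve must therefore be enlarged before inoculation. Adding 5 g/L ammonium chloride, at 53.5 g/mol, before titration contributes 93 mM and more than doubles it. The arithmetic does not prove protection for cellulase, so confirm that with ammonium readings and reducing gels every few hours.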